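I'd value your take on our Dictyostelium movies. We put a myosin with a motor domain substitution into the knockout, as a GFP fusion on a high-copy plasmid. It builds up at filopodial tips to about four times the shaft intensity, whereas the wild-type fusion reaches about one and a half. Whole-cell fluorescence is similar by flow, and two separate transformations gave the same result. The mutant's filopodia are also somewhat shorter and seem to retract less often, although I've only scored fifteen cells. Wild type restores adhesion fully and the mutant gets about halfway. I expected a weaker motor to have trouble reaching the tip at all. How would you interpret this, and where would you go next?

I'd test the tag first. Many GFPs self-associate weakly, which could trap an overproduced mutant at tips while wild type never concentrates enough to stick. Matched flow signals and repeat transformations can't exclude that. Check your variant, remake both with an unrelated monomeric tag such as mScarlet-I, keeping promoter, linker and position, and confirm wild type still rescues. Compare all four at similar expression, including dim cells. If the buildup vanishes, it's probably an artifact, which monomeric GFP or a small epitope tag can settle. Partial rescue fits impaired force production, but recheck it and the filopodial changes too.

If the buildup persists, my best bet is that the mutant reaches tips but leaves poorly. Even a slow motor accumulates if its return is slower still, and shorter, less dynamic filopodia would help.

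- Bleach tips and follow recovery, or photoconvert them to measure exit directly. Slower exit supports retention, while faster arrival suggests relieved autoinhibition.
- Plot enrichment against filopodial age and length, scoring about 30 cells on each of three days. Matching enrichment at matched ages would implicate longer lifetimes.
- Compare tip and shaft intensities separately against a membrane marker, since a dimmer shaft also raises the ratio.

If exit is slow, measure actin binding and gliding with purified motor.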